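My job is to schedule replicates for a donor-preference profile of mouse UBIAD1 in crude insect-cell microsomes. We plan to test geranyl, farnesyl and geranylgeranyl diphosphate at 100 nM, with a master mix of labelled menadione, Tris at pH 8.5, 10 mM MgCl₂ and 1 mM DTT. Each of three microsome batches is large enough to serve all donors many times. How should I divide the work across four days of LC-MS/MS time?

Variable expression between batches is the obvious concern, but every batch can serve all three donors, so I can take ratios within batches. What bothers me more is that every replicate rests on a single recipe. If a shared ingredient pushes the compared reactions in different directions, its effect won't cancel in a ratio. Repetition will just put narrow error bars around the bias.

Our magnesium, the standard supplement for this enzyme family, could do that. In microsomes containing the human enzyme, it can stimulate the two shorter donors' reactions up to 30 mM while depressing MK-4 synthesis from geranylgeranyl diphosphate, which peaks with no addition. Should the mouse protein follow suit, I would reproducibly understate its use of the longest donor. I can't assume that it will, especially when labs get different answers for human preparations.

So the first day goes to finding out. I'll run each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, include mock-infected controls, and check pH from 7 to 9. The other three days each get one batch with all three donors, both in a common buffer and under each donor's best conditions. I'll leave MgCl₂ out of the master mix and add it tube by tube, so that each donor's level can follow from the first day's curves.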